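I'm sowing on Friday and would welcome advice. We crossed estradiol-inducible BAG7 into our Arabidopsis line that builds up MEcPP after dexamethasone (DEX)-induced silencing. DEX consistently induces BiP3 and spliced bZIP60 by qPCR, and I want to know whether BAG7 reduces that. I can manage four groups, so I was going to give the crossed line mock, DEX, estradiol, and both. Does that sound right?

Replace your mock and estradiol-only groups with the silencing parent given DEX plus vehicle and DEX plus estradiol. Estradiol can blunt both markers without the BAG7 construct, leaving silencing and MEcPP intact, so your plan could show a convincing but false rescue. The evidence is narrow, and these parental groups will show whether it happens under your conditions.

Run all four together. Using Ct(reference) − Ct(marker), calculate each line's change with estradiol, then subtract the parent's from the cross's. Report that ANOVA interaction with its confidence interval. Matching drops point to estradiol.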